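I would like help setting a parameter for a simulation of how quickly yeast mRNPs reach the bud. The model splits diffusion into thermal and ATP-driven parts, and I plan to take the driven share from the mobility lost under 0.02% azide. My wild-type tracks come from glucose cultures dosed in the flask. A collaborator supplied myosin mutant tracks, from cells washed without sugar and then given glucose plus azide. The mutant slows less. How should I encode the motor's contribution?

Hold off on that parameter, because genotype and delivery changed together. Washing first can roughly halve azide's slowing with no mutation at all. Your simulation could assign a handling effect to myosin and carry it into every predicted arrival time.

First, remeasure both strains together under one protocol. Wash about five times in sugar-free medium, spinning for one to two minutes, then give 2% glucose with 0.02% azide for 30 minutes. Include untreated, starved and washed-then-refed controls at equal medium pH. Add directly dosed arms to connect with your old data.

Next, calculate 1 − K(treated)/K(untreated) for each strain, using mean square displacement slopes over ten half-second lags. Measure ATP, cytosolic pH and volume alongside. Direct addition acidifies more, which is the likely but unproven reason for its larger effect.

Finally, match the pH with sorbate and the shrinkage with NaCl. If either reproduces the slowing, you cannot label that loss ATP-driven. Model a motor contribution from these data only if the strain difference survives matched delivery and these controls.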